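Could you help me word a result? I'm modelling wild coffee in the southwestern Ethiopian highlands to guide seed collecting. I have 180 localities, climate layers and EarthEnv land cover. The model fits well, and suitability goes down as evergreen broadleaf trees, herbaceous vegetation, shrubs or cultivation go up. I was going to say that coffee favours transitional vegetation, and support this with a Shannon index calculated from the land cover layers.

Four contrasting classes decline and nothing rises to take their place. That can happen when a model tracks classification uncertainty. EarthEnv values partly express agreement between maps, which is often poor in cloudy highlands, and conflicting labels leave every class with a modest score. They also raise your Shannon index, so it cannot corroborate your interpretation.

First, build a raster holding the top class score in each cell. Drop open water, but restore any land classes you removed before fitting. Lay it beside your prediction, and check whether your localities have lower values than your background points. Judge the whole distributions, as there is no standard cutoff.

If the best coffee sites score low, say only that suitability peaks where land cover is uncertain. Transitional vegetation remains possible, but so do misclassification and vegetation that fits no class. Your collectors could distinguish these by recording what grows there.

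Before routing the trip, also run a climate-only model and one substituting canopy structure for land cover. Compare suitable area and overlap, because similar AUCs can conceal different maps.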